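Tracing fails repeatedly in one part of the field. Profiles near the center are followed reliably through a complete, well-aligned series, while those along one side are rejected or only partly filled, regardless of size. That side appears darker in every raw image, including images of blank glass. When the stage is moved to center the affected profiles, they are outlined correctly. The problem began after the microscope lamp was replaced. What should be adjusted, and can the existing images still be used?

The new lamp is most likely off center or not fully seated, leaving one side too dim for your tracing threshold. Let it cool, check its type and seating, then center and focus it if the housing allows. Reset Köhler illumination by focusing on a section, closing the field diaphragm, focusing and centering its image with the condenser, and reopening it just beyond the field. If blank glass still shows a gradient, look for a filter or diffuser knocked out of position.

The existing images are very likely usable after flat-field correction:

- Before touching the lamp, average 10 to 20 blank images taken with the original optics and settings. Take dark frames at the same exposure with the light blocked.
- Subtract the average dark frame from both the raw image and the blank, divide the image by the blank in 32-bit, and multiply by the corrected blank's mean.
- Do this on copies of the unaligned images, since the shading is fixed relative to the camera, then reapply your alignment.
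- Retrace the whole series and compare a few profiles from each side with hand outlines.

If the blanks don't match the older images, estimate the shading with BaSiC in Fiji or try local thresholding. You only need to reimage where boundaries remain lost in noise, using fresh blanks taken after the adjustment.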